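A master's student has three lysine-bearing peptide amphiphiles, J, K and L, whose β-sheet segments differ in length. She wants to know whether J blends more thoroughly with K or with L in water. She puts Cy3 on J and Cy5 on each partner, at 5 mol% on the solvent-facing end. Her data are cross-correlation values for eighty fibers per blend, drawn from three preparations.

Question 1. Would a reproducible difference in means settle the matter?

It would not. Merely trading the dyes between monomers can alter both the mean and the distribution, even with so few labels placed so remotely. Each blend may be affected differently, and every replicate repeats its bias.

Question 2. Which images are missing?

She needs Cy5-J with Cy3-K and with Cy3-L, bringing her to six conjugates and four co-assemblies. She should plot four separate histograms. If reversal changes the winner, or moves a mean about as far as the blends differ, microscopy cannot rank them.

Question 3. What should decide the order?

Two dye-free measurements should agree on it. At fixed total concentration, she records circular dichroism near 220 nm for fully assembled blends and subtracts xθJ + (1 − x)θpartner, where x is J's mole fraction and each θ is a pure signal. Residuals exceeding replicate error suggest mixing. She also dilutes equimolar fibers 100-fold into D2O and follows each monomer by mass spectrometry. Kinetics that converge, relative to pure fibers, indicate mixing.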